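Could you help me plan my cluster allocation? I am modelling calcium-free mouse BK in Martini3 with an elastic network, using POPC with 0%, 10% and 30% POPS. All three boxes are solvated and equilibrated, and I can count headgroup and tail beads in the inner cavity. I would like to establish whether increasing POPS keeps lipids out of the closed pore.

Your counts will come from lipids exploring whichever cavity the model maintains. Atomistic calcium-free BK usually loses its water, but yours may stay filled.

Budget for six conditions, running each POPS level wet and dry with everything else matched. Create the dry ones by clearing the cavity and centring a water-repelling sphere there, starting at a radius of 1.1 nm. Monitor water throughout, since other networks remain largely untested.

Plot occupancy against POPS as two curves. The dry curve may be much higher and flat, which would confine any POPS effect to the hydrated state.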